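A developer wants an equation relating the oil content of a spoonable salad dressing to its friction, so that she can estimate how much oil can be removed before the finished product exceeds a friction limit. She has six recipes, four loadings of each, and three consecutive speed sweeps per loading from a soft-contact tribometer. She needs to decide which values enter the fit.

At a given speed, write measured friction as μ(r,k) = F(r) − D(r,k), for recipe r and sweep k. F belongs to intact dressing, and D is the reduction from sliding, which apparently releases oil as a persistent film.

Pooling sweeps gives F minus the mean D. Because D varies between recipes, this can distort the fitted slope and the permitted oil cut.

D should be smallest at k = 1. Therefore, fit μ(r,1), averaged across fresh loadings.

Separate means for sweeps two and three then track shear stability. The film remains an inference, which microscopy can test.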